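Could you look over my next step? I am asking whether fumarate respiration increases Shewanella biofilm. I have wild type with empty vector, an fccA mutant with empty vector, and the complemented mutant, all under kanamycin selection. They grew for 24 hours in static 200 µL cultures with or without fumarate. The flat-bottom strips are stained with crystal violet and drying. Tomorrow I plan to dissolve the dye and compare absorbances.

A quick reading could wrongly suggest that fccA makes no difference. Anaerobic respiration can add biofilm mostly at the base of the well, and an empty vector can build enough ring at the meniscus to bury a twofold effect. An overexpressing complemented strain might still stand out, so its response would not clear the other two.

1. Hold off on the solvent, because it erases the location of the stain. Detach the strips, photograph their sides and undersides, and grade ring and base independently. Make the base your primary outcome now.
2. If the rings are thick or uneven between strains, measure base staining from the images, keeping exposure fixed and subtracting blank wells. Compare each strain's fumarate response.
3. Repeat with plasmid-free wild type and mutant alongside, without kanamycin, with and without fumarate. This tests the gene directly and shows whether vector or selection alters your baseline, which cannot be assumed for every strain.
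4. Verify complementation by measuring succinate production.

With heavy rings, matching totals leave your question open.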